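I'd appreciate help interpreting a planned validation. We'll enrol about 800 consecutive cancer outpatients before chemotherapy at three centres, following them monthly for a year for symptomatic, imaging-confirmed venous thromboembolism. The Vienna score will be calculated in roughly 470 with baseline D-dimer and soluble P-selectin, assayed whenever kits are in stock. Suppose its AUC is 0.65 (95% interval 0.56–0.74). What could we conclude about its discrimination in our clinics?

It helps to follow the two molecules out of the patient. Both leave the vein before chemotherapy, carrying the baseline state you want. D-dimer, already a cross-linked breakdown product, changes little while waiting for the centrifuge. Soluble P-selectin spends those minutes beside platelets that can shed more, but routine prompt separation largely ends that. If either then waits frozen for a kit, it should keep well. Handling would have to reorder patients substantially to move the AUC, which is unlikely with ordinary processing.

Could your 470 differ from the other 330? That would matter if clinicians chose to test patients who looked prone to clotting. Here, stock determines testing, and a patient's fibrin turnover and platelet activation are unaffected by the delivery schedule. Shortages would have to coincide with a markedly different case mix, which a comparison by centre and tumour type would reveal. The likely cost is precision, and your interval already reflects it.

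You could conclude that the score discriminates modestly in your clinics. A patient who develops symptomatic thromboembolism would outrank one who doesn't about 65% of the time. That is better than chance, with plausible performance ranging from weak to moderately useful, and it reasonably applies to your whole cohort. Guiding prophylaxis would also require calibration and absolute risks at your chosen threshold.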